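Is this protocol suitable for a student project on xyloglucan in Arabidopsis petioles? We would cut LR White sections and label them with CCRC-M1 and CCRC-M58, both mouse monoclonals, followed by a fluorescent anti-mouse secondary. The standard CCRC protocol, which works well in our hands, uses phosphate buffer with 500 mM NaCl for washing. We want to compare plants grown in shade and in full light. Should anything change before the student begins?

The one thing I looked for in your list was a rat LM or JIM antibody. Those bind less consistently on Arabidopsis LR White sections washed in 500 mM NaCl, which matters when people stretch a CCRC protocol to cover a mixed panel. Your primaries are both mouse CCRC antibodies, detected with an anti-mouse secondary in the buffer they normally use. Neither a rat primary nor an anti-rat secondary is involved. Have the student follow the protocol as written, with the same buffer and imaging settings for both light treatments.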